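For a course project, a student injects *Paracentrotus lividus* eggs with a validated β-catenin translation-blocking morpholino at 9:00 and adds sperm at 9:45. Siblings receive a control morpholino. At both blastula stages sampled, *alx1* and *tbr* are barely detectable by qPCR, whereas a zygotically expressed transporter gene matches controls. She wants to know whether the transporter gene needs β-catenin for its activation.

**1. When can unchanged expression conceal dependence on β-catenin?**

It can when blocking starts after fertilization. Protein from the first 20 minutes or so escapes the morpholino and suffices to activate skeletogenic genes.

**2. Could that explain her result?**

No. The morpholino preceded the sperm, so it was present for the initial burst of translation. The loss of *alx1* and *tbr* agrees with this.

**3. What should she report?**

She should make the standard comparison with controls and conclude that, at qPCR resolution, activation shows no requirement for newly made β-catenin.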